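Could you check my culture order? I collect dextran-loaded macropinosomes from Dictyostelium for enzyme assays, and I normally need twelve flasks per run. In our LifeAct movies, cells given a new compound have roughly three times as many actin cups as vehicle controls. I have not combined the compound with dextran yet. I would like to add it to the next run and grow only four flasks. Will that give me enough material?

Cutting to four flasks treats a gain in cups as a gain in vesicles, and could leave you with a third of the material you need. Cup number equals initiation rate times lifetime, whereas vesicle production equals initiation rate times the fraction that close. Cups that linger or abort can therefore crowd a movie without delivering extra cargo. In intact Hydra, for example, gadolinium enriches cups with no detectable gain in filled vesicles, although that evidence is limited and your compound may raise both.

Keep twelve flasks for now. Pulse treated and vehicle cells with dextran in parallel, using your usual loading time, then wash them and count filled vesicles per cell. Repeat this on at least three independent cultures, and analyze cells as nested within cultures. Divide your twelve flasks only by a gain that this pilot supports, and check the yield of the first treated batch.

If cups rise and cargo does not, film actin and dextran together and score the fraction of cups that leave a filled vesicle. Use a pH-insensitive dextran so that poor acidification cannot hide uptake.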